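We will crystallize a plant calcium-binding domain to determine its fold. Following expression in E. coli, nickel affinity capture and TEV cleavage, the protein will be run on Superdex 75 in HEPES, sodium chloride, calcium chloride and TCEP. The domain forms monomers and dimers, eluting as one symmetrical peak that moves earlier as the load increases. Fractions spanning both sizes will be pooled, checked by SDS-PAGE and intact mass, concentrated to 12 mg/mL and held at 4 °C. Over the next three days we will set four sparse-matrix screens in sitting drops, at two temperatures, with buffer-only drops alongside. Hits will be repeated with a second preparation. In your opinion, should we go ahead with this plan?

Pooling monomers with dimers is the step that invites concern, so it helps to compare how fast they interconvert with how long the column takes. Species that persisted through a run of roughly half an hour or more would tend to give two peaks or a shoulder. One symmetrical peak that moves earlier with load instead suggests reversible association that is fast compared with the separation. Any narrow fraction would then re-equilibrate, so taking a tighter cut would sacrifice protein without isolating either form.

Concentration will set the mixture in your drops. Assuming a domain of 10 to 20 kDa, 12 mg/mL is roughly 0.6 to 1.2 mM, probably well above the concentrations at which you see the peak shifting. The dimer should therefore be more strongly favoured, and a growing crystal can draw on whichever form packs best as the equilibrium replenishes it. A slowly forming, domain-swapped dimer is conceivable during storage, but nothing in the elution behaviour points to one. Disulfide-linked dimers are also unlikely with TCEP, which should last three days in cold HEPES.

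Calcium could look limiting once the binding sites reach millimolar concentration. However, the protein equilibrates with calcium on the column and carries its bound ions into the concentrator, while free calcium stays near the buffer level. Concentrating it should not empty the sites. Calcium may produce salt crystals with phosphate or sulfate in the screens, but your buffer-only drops will help flag those conditions. SDS-PAGE and intact mass should catch incomplete cleavage or clipping, and the second preparation will test whether hits depend on one batch.

I would go ahead as planned. I am fairly confident that pooling this peak adds little risk, and that the main uncertainty is the ordinary one of whether the domain will form well-ordered crystals.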